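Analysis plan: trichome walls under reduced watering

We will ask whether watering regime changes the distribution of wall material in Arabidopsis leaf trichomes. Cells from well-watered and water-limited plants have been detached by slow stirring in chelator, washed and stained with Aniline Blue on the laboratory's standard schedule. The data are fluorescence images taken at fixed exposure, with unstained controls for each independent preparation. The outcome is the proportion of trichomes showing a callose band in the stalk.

We first considered whether the harvesting technique requires a change in staining time. It does when pectin is assessed with Toluidine Blue O. Stirred trichomes then need approximately one hour, while vortexed trichomes color within five minutes, and stopping early makes pectin appear to be missing. Restricted entry through unbroken walls is the probable, but unconfirmed, explanation.

Our images were made with Aniline Blue, for which no comparable dependence on isolation has been seen. We will therefore retain the standard schedule and analyze the existing images.

An observer who does not know the treatments will classify each stalk as having or lacking a band. One threshold, set with reference to the unstained controls, will apply throughout. Cells whose stalks are obscured or missing will be excluded, and their number will be reported.

For each preparation, we will divide the number of banded trichomes by the number scored. We will then report the difference in mean proportion between watering regimes with a confidence interval, treating independent preparations as the replicates.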